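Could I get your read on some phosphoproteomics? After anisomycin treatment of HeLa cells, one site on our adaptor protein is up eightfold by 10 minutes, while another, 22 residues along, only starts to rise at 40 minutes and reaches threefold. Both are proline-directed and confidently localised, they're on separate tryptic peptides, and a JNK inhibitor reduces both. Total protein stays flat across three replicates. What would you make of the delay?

My best bet is that JNK phosphorylates both sites, with the early one being the better substrate. JNK1 tends to favour serine over threonine, though flanking sequence can outweigh that, and sites upstream of its docking motif can be very slow. If both lie roughly 13 to 43 residues downstream, their spacing probably matters little. A poorer or more rapidly dephosphorylated site may need sustained activity to accumulate. The delay alone doesn't establish an ordered mechanism.

Next most likely is that the late site belongs to another kinase, such as p38, which anisomycin also activates. That matters especially if your inhibitor was SP600125, which is unselective. The third possibility is priming, where the first phosphate exposes the second site or recruits its kinase. Separate peptides can't tell you whether both phosphates share a molecule.

I'd run a time course at 0, 5, 10, 20, 40, 60 and 90 minutes by targeted MS, comparing JNK-IN-8 pretreatment (about 1 µM) with a p38 inhibitor and blotting for phospho-c-Jun. Then mutate the early site to alanine. If the late site still rises normally, priming is out, whereas losing it suggests dependence. Purified JNK reproducing the order on recombinant adaptor would support intrinsic preference. If it doesn't, look at phosphatases or localisation. The JNK1 tendencies may not hold for your adaptor, so check by swapping the two sites with their flanks and seeing whether speed follows sequence or position.

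Be careful comparing eightfold with threefold, because a site with high basal occupancy has less room to rise. Estimating occupancy from phosphatase-treated and untreated aliquots would show whether the late site really is the minor one.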